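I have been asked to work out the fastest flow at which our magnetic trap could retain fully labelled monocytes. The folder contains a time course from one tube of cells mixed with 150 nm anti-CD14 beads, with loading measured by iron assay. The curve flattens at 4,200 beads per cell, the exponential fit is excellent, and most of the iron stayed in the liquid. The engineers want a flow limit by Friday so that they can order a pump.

In a fixed field, magnetic force scales with bead count, so the flow limit will scale roughly with it too. Is 4,200 really full loading?

One tube cannot tell me. If only a minority of beads carry enough well-oriented antibody, binding stops when those run out, however much iron remains. That explanation is unproven, but a first plateau can be half of capacity or less, and I could end up specifying half the pump we need. Waiting longer is unlikely to help. I need to see whether fresh beads raise the count.

1. I will suspend a million cells per sample in 100 µL of cold PBS with BSA and add 100,000 beads per cell, using our product's count per microgram.
2. I will incubate for 30 minutes at 4°C, mixing gently every 10 minutes.
3. I will pellet at 300 × g for 10 minutes, discard the supernatant, resuspend and add fresh beads.
4. I will stop parallel samples after one to five rounds, wash each twice, and assay iron against bead standards containing cells.
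5. I will take capacity from where further rounds add nothing, budgeting for about three.

Antigen-negative cells must go through every round, since accumulating background could look like extra capacity. The evidence for replenishing is narrow, and rounds also add dose and time, so I will include one incubation matched for both totals.

Could geometry spare me the work? Close packing gives 0.91 × 4R²/r² for cell radius R and bead radius r, but plausible inputs move that severalfold. Agreement would prove little.

Once I have capacity N, I will multiply it by the force per bead and balance that against drag in the trap model. If fresh beads add nothing, 4,200 stands. Until then, I will label it an apparent plateau at that dose and ask the engineers to hold the order.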